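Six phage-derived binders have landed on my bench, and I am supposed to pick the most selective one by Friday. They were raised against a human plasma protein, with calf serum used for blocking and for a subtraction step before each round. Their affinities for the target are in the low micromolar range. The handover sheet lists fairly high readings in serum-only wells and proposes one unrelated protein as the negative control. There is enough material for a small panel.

First I must find out whether calf serum contains a relative of the target, by sequence or fold, and test that protein in purified form. For a human plasma protein, the bovine counterpart is the obvious candidate. Subtraction on serum does not establish that its binders are gone, and those serum-only readings could be the survivors. The proposed unrelated control would pass even a clone that binds the human and bovine proteins equally.

Each binder therefore gets matching titrations against target and homologue, doubling from about 0.08 to 10 µM. I will hold orientation and fitting model constant and rank the clones by Kd(homologue)/Kd(target). Larger is better, and one means no preference. Any Kd beyond my highest concentration is approximate, and oligomeric binders on dense surfaces will give only apparent affinities.

The unrelated protein needs just the top concentration, and the parent scaffold goes through the whole panel.

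There is too little evidence to predict how many clones will cross-react. If all six do, I will propose another blocker and counter-selection with the purified homologue, followed by fresh measurements.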